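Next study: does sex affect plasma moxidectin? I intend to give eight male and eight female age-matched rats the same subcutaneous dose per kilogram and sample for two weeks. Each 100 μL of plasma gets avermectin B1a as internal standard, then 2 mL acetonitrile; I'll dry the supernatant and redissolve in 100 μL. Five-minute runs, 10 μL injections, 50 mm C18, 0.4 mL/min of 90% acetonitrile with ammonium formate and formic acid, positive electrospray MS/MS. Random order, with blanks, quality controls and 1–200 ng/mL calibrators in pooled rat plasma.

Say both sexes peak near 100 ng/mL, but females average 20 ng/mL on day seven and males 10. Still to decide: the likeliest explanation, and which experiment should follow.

Equal peaks followed by a twofold gap point towards a difference in how the drug persists, provided the assay treats both sexes alike.

The main analytical concern is that acetonitrile precipitation leaves phospholipids, which may coelute with moxidectin and alter its ionisation. Avermectin B1a need not elute at the same moment, and pooled calibrators would conceal differences between animals. To create this result, however, the uncorrected response would have to differ twofold by sex on day seven while agreeing at the peak. Suppression generally changes signal by a similar proportion across concentrations, so a standing sex difference should also separate the peaks. Random order spreads any accumulating contamination across both groups, and 10–20 ng/mL lies well above the lowest calibrator. A modest bias is possible, but a twofold artefact is unlikely.

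The greater interpretive risk is attributing the gap to metabolism alone. Moxidectin is very lipophilic, so its late concentrations also depend on release from fat and from the injection site. A tenfold rather than fivefold fall needs only about a 40% higher net decline rate, which differences in clearance, distribution or absorption could plausibly supply.

The likeliest explanation is a real sex difference, with slower elimination in females through greater retention in fat, lower clearance, or both. An intravenous study in both sexes should follow, sampled long enough to define the terminal phase and including body composition and adipose drug levels. A larger distribution volume in females would support storage, lower clearance would support metabolism or excretion, and matching intravenous profiles would implicate subcutaneous absorption.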